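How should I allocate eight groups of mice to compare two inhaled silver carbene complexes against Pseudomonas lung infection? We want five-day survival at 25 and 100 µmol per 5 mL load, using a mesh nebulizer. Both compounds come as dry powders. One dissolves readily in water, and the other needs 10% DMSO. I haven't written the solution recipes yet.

Best answer: Whenever treatments need different carriers, the reflex is to standardize on the one that dissolves everything. Yet a carrier may matter little at one dose and greatly at another, so no single control can correct for it.

Standardizing here could make your soluble complex look falsely weak. On the modest evidence available, 10% DMSO can wipe out such a compound's high-dose advantage and turn its dose response upside down, by an unknown mechanism.

Since putting everything in DMSO won't neutralize the solvent, use two groups for the soluble complex in sterile water, two for the other in DMSO, and two for concurrent infected shams, one per vehicle. Spend the last two bridging the soluble complex into DMSO at both doses. If you lose a group, drop the low-dose bridge. Score each arm against its own sham, and if the bridges disagree with the water arms, report a comparison of formulations.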